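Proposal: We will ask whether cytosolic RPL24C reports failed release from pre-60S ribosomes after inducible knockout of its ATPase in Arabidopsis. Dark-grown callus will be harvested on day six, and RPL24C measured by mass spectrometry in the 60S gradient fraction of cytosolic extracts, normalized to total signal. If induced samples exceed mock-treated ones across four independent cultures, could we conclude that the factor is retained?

Review: Cytosolic RPL24C gave me pause, because the protein can be free or bound, and when two pools are counted together, one can mask growth in the other. In root images, cytosolic RPL24C-YFP starts bright and, for unknown reasons, declines during a block. Microscopists therefore need cytosolic gain of normally nucleolar YFP-NOG1-1, backed by biochemistry.

Such masking requires free protein to enter the measurement. Yours stays near the top of the gradient, well away from the 60S fraction, so you are counting the bound pool alone. Reproducible enrichment would mean that cytosolic particles retain more RPL24C. Run the comparison as written, and read an increase as retention.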